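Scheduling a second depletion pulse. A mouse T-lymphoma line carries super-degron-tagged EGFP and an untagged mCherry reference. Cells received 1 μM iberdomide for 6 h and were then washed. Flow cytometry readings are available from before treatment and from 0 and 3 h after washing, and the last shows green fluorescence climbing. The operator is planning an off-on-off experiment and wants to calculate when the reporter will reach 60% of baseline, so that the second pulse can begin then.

The usual calculation extends a rising curve through the early readings, but after 1 μM the rise does not continue. Following 100 nM or more, expect less signal at 6 h than at 3 h. The second pulse could land on cells already losing their reporter, and a second wash does not prevent that loss.

Lower the dose before setting the schedule. Repeat the first pulse at 10 nM for 6 h, which depletes almost as fast even with wild-type mouse cereblon. For an untested line, include 1, 3 and 30 nM. Rinse into drug-free medium, keeping washed vehicle and continuously treated controls. Measure before treatment and at 0, 3, 6 and 24 h after washout. From geometric means in mCherry-positive cells, calculate (EGFP − background)/mCherry and divide by the vehicle value.

Take the lowest adequately depleting dose whose later readings stay near or above its 3 h reading, and time the second pulse from those measurements. At 10 nM, expect roughly 70% by 3 h, lasting through 24 h. The 60% target is realistic, but full restoration may not come.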